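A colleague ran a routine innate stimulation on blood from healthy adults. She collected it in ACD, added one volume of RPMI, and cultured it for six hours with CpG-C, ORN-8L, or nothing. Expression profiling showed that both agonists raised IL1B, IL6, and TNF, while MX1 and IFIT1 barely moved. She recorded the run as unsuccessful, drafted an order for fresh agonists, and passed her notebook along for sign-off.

Calling this run a failure could condemn two good reagents. Both are oligonucleotides, and in six-hour ACD blood their expected program is IL-1/NF-κB inflammation, with interferon weak or absent. The interferon expectation comes from isolated mononuclear cells (PBMCs). Small molecules such as R837 and R848 do induce interferon in this blood, so chemistry and matrix matter along with the receptor.

The order should wait. This pattern rests on limited evidence, and not every laboratory sees it, so she should titrate her existing stocks in blood and PBMCs from the same donors. She should add R848 to test interferon production and recombinant IFN-α to test responsiveness. Against each donor's unstimulated well, she should calculate the percentage of genes rising at least twofold, separately for inflammation (IL1B, IL1A, IL6, TNF, CCL3, NFKBIA) and interferon (IFIT1, ISG15, MX1, RSAD2).

If the blood controls work and the oligonucleotides induce interferon only in PBMCs, the matrix is the likely cause. She must also exclude endotoxin before crediting the oligonucleotides with the inflammation, and even then its receptor dependence remains unproven.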